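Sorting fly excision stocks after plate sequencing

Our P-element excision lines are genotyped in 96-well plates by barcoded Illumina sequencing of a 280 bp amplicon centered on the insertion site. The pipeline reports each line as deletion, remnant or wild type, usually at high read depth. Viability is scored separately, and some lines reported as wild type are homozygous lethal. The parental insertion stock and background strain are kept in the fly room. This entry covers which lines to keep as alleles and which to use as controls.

1. Treat each wild-type call as provisional, and label the stock "site intact, flanks not yet read." An indel of a few bases can sit 1–2 kb away, and no read depth will reveal a change outside the amplicon. Continue with unexplained mutants and intended controls. Explanatory deletions usually need only breakpoint sequencing and rescue.

2. Collect homozygous DNA so that balancer sequence does not confuse the calls. For lethal stocks, use a GFP balancer and pick nonfluorescent embryos.

3. Widen the target, which is the step that matters most. Tile at least 2 kb on both sides with overlapping amplicons, and extend them over the full transcript and promoter. A small gene takes roughly 5 kb.

4. Sequence every product. A normal band size cannot exclude a small indel.

5. Include the parental stock, background strain and other alleles in the run. Alignment to the assembly alone mixes old polymorphisms with new lesions.

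6. Keep every mutant-specific change as a candidate, including non-coding ones. Reamplify independently to exclude PCR errors. Choose controls that have no new changes across the interval.

7. Cross mutants to a spanning deficiency, independent alleles and mutants in adjacent genes. Failure to complement the deficiency and the alleles implicates the locus, while complementation of the deficiency points elsewhere.

8. Confirm the gene by transgenic rescue, and measure its expression and that of its neighbors to detect effects on either. Normal RNA levels do not rule out a lesion, and rescue does not prove that a particular indel is causal.

9. Extend the sequencing if the phenotype maps here but nothing differs, because a regulatory mutation may lie further out.

10. Log the interval read and the outcome for each line. Evidence for distant lesions is scant, their origin in repair is inferred, and their frequency and reach are unknown. These records will show whether they occur in our stocks.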